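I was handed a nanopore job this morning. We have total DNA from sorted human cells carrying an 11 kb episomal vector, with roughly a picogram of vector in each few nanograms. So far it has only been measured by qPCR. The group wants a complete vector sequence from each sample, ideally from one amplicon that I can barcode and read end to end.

My first thought is outward-facing primers, but I would just read my own oligos at those positions. Instead I'll point two nonoverlapping primers toward each other, with 5′ ends 130 bp apart. Won't the tiny product take over? With PrimeSTAR GXL it shouldn't, as the circle plus overlap also amplifies, nearly as well as with outward primers. I'll excise the upper band for barcoding. Each complete read should contain both sites twice, so I'll trim the terminal oligos and call the internal copies. Detecting variants there rests on geometry, so I'll verify any separately.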